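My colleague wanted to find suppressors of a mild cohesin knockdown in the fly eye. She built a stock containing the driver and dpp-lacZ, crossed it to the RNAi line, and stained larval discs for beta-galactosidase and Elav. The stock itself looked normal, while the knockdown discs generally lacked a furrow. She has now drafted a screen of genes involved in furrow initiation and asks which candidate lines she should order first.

The order should wait, because the candidate list rests on a diagnosis made entirely in dpp-lacZ carriers. In a partial knockdown, that chromosome can turn poor furrow progression into an apparent failure to start. Her normal stock shows only that healthy tissue tolerates it. She could spend months recovering suppressors of a reporter interaction.

She should first raise the driver alone, driver with reporter, driver with RNAi, and driver with both at one temperature, preferably as siblings. Using morphology and Elav, she should record furrow frequency, eye field area and the Elav-positive fraction of that area. The deciding comparison is whether the RNAi does more damage when dpp-lacZ is present.

The discs without the reporter should determine the candidates. Posterior medial photoreceptors would mean that initiation occurred, pointing toward progression genes, and lagging edges would suggest faulty reinitiation at the margins. Phospho-Mad staining in those discs will help her decide whether to prioritize Dpp components.

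If the reporter modifies the defect, she should screen without it, after confirming the phenotype with a second hairpin and a rescue transgene.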